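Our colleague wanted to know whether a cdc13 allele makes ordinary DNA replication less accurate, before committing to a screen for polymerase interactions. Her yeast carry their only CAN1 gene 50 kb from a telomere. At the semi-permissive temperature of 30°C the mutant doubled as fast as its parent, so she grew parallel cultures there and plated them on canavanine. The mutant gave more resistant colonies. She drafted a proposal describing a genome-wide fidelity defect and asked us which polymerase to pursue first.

Choosing a polymerase is premature, because this reporter cannot speak for the genome. Even when a capping mutant grows normally, a minority of its cells can resect more than 70 kb inward. The exposed strand is so mutable that those cells can supply most resistant colonies. At 50 kb, expect that alone to raise the rate roughly fourfold, with the effect fading out by about 90 kb. Those distances rest on one allele and one arm, so she should check her own.

She should move CAN1 well beyond 90 kb in both backgrounds and assay the old and new positions together. Stocks and selection plates belong at 23°C, with at least twelve test cultures per strain at 30°C. For each culture, she can solve μ = f/ln(Nμ), where f is resistant frequency and N is final cell number, then compare median rates with 95% confidence intervals.

An excess that disappears at the interior site, depends on REV3 and accompanies Ddc1 foci points to local single-stranded DNA. The screen becomes worth considering if the increase persists far inside the chromosome.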